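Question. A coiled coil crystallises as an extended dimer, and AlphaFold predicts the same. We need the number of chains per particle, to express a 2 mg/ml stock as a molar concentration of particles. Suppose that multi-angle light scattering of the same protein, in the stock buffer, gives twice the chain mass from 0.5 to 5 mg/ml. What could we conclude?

Model answer. Concordant results deserve caution when a single fault could produce them all, as when an eye scanner blind to one polarization shows the same false gap in every slice. These three results could indeed all appear while the dissolved chains form hairpins in a short four-helix dimer, and anyone quoting the crystal's length could be out twofold.

To do harm, though, that ambiguity needs a conclusion that depends on shape. We are only counting chains, which light scattering does directly. Rod and bundle both contain two, and the stock lies within the range measured.

The protein is a dimer under these conditions. Divide 2 g/l by twice the chain's molar mass.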